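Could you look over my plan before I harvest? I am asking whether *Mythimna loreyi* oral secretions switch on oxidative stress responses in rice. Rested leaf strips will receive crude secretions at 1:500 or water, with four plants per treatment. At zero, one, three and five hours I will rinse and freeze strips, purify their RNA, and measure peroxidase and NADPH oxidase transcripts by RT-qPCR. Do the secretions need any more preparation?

You can use them as they are. Crude secretions cause trouble when H2O2 from leaf strips is measured with luminol, because they suppress the light and can mask the burst. That assay calls for dialysis. Your measurement is made on purified RNA and involves no luminol reaction, and crude material works for gene expression. Dialyzing could also discard small elicitors, such as fatty acid conjugates and short peptides, that belong in your treatment.

Pool enough secretions for the whole experiment and freeze them in single-use portions. Divide each plant's strips between the two treatments, and rest and handle them identically, since cutting itself induces stress genes. Harvest a water control at every time point.

Treat the RNA with DNase, include controls without reverse transcriptase, and normalize to reference genes that stay stable under your conditions. Express each treated sample relative to its matching water control, counting plants as the replicates. Describe the outcome as a change in transcript abundance, since that is what you will have measured.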